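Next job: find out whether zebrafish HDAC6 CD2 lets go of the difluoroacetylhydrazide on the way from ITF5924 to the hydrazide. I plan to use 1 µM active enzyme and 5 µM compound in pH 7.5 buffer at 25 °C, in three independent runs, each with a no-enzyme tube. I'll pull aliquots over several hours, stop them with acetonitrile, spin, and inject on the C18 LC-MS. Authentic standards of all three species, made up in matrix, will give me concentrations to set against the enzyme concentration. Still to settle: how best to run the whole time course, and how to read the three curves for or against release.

Because acetonitrile unfolds the enzyme, each concentration you measure will be bound plus free compound. Merely detecting the difluoroacetylhydrazide therefore says nothing about release, but your comparison with enzyme concentration handles that. The active sites can hold at most 1 µM, so 2–3 µM intermediate would mean at least 1–2 µM is free, well beyond a rough 20% calibration error.

Released intermediate could be recaptured and hydrolysed before it accumulates. Early on, though, it must compete with about 4 µM of a potent parent inhibitor, so it would need to be captured much more efficiently than the parent to stay hidden. Recapture should matter mainly once the parent runs low.

The other limit is time, since these inhibitors form long-lived complexes. As a rough illustration, a one-hour complex half-life allows only about 0.7 µM turnover per hour, so consuming the parent takes about six hours. A much slower complex would leave you near the first turnover, with too little conversion to interpret.

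I would keep your concentrations and sample at 0, 2, 5, 15, 30 and 60 minutes, then hourly to eight hours and again at 24 hours. Keep quenched samples cold, check that the three species sum to about 5 µM, and correct for the no-enzyme tubes. Incubate the intermediate standard alone too, to measure its spontaneous hydrolysis. Intermediate clearly above 1 µM demonstrates release, and a later fall as the parent runs out and hydrazide rises fits rebinding. Intermediate staying at or below 1 µM while several equivalents of hydrazide form, with parent still present, favours retention, although it cannot exclude fast recapture. In that case, or if conversion stalls near one equivalent, ultrafilter an unquenched aliquot and measure free intermediate directly.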